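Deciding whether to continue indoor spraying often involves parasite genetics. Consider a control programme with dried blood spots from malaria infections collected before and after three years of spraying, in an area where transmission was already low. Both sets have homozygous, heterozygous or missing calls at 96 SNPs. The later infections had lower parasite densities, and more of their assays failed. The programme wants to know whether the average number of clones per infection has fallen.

The extra failed assays in the later survey deserve attention first. In THE REAL McCOIL's categorical method, single-clone samples with many missing or minor-allele calls can receive very high estimates under a generous maxCOI, despite having no heterozygous calls. If one sample in fifty is scored as 16 instead of 1, the mean rises by 0.3, enough to conceal a real decline.

For each period, set maxCOI to the highest clone count credibly supported by independent local genotyping, and keep the starting value, M0, within it. Use the same rule for both periods, even if the resulting caps differ. Check that each locus has at least 20 genotyped infections per period.

Then refit with other caps and starting values. Treat jumps in homozygous samples as artifacts, but raise the cap if samples reaching it have heterozygosity supporting more clones. Support for this approach comes from simulations, and a low cap can itself manufacture a decline. Report the change under several caps, and say whether the spraying decision depends on the choice.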